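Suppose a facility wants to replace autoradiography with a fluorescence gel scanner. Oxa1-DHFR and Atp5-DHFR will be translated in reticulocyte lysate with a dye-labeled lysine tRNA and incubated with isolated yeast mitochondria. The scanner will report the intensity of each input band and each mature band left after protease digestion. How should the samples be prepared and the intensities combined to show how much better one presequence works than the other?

Begin with what makes a band. Let I be the signal of all the precursor added, c the fraction of its label retained after presequence cleavage, and f the fraction imported from untreated lysate. The protected mature signal is M = I × c × f. The comparison we want is therefore R = f(Oxa1) / f(Atp5), with each f calculated as M / (I × c).

Now include the customary ammonium sulfate precipitation and solubilization in 8 M urea. This multiplies import by some factor d, so the measured ratio becomes:

R(measured) = R × d(Oxa1) / d(Atp5)

Identical handling cancels only if the two factors are equal, and they are not. For reticulocyte-made DHFR fusions, d is below one with the strong Oxa1 and Su9 presequences and above one with the weak Atp5 presequence. Together the shifts wipe out Oxa1's advantage. Dividing by input cannot remove d, and neither can changing the detector. Lost lysate factors or aggregation might explain the decline, but the algebra holds either way.

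Leaving both fusions untreated sets both factors to one, which gives the procedure:

1. Take 50 µg of mitochondria containing Tom70 and Tom71, which Oxa1-DHFR needs for full import. Warm them at 30°C for ten minutes in import buffer with 2 mM each of ATP and NADH.
2. Start with 1% lysate by volume, added last without predilution.
3. At 5 or 15 minutes, dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
4. Give 100 µg/ml proteinase K for 30 minutes on ice, followed by 2 mM PMSF.
5. Scan alongside inputs and reactions lacking membrane potential, which check that the dye-labeled band reflects import.

If yield ever becomes the goal, measure d with equal treated and untreated inputs from one translation, and denature only if it exceeds one. For R, use untreated lysate throughout.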